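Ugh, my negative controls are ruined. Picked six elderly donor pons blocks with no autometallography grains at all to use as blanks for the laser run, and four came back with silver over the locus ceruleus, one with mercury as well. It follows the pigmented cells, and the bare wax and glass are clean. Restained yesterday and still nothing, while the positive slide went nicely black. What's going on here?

Most likely the metal is really there, in a form the stain can't see. Neuromelanin accumulates metals over a lifetime, and autometallography needs catalytic clusters, mainly sulphides or selenides, whereas the laser measures total metal. So although the stain is far more sensitive to those clusters, a negative slide doesn't predict a blank map. In the adult locus ceruleus, allow for roughly half or more of stain-negative blocks showing a metal, usually silver. With your positive slide working, more restaining is unlikely to help. The metal may be organically bound, though proving that takes speciation analysis.

To exclude artefacts, I'd check in this order:

1. Confirm that the ablated sections never met developer, since melanin can pick up silver from it. If they did, repeat on untouched sections.
2. Check that silver-107 to silver-109 is about 1.08, and mercury-202 to mercury-200 about 1.29. Wrong ratios suggest interference, so use the unaffected isotope or a collision cell.
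3. Recut deeper with a fresh blade and clean water, and check the records for mercury fixatives. Pigment can scavenge metal from solutions while wax stays clean. Recurrence argues against pickup during sectioning, though only frozen or separately processed tissue excludes pickup during fixation.

Your run is probably still usable. Take background from bare wax and nonpigmented pons, keep the two clean donors as low-level references, and report the other four as stain-negative but metal-positive. For a true blank next time, process unspiked gelatin or unexposed rodent brain alongside the samples. Check any human controls by both methods on adjacent sections, since the stain can also reveal deposits too sparse for the laser.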